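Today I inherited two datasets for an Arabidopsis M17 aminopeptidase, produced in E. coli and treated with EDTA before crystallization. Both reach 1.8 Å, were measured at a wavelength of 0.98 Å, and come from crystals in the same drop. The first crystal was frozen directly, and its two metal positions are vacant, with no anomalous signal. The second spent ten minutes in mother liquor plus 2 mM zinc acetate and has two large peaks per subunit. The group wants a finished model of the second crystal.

The vacant sites in the unsoaked crystal are what matter most here. They show that this protein entered the soak without metal in its active site.

With a recombinant M17 enzyme, I would normally hesitate to name the metal from the recipe. Manganese from the host can withstand EDTA and refuse to exchange. With 23 electrons against zinc's 28, it would just look like slightly underoccupied zinc, complete with an anomalous peak. Had the first crystal contained metal, or had there been no such crystal, I would ask for fluorescence and for data above and below the zinc edge at 1.283 Å.

But retained manganese would have been visible in both crystals, since they grew together. The peaks appear only after zinc acetate was added, so zinc is the right reading and ordinary refinement will do.

First, I will use the unsoaked structure as my starting model, keep the same free reflections, and remove any waters from the metal pockets. I will run rigid-body and then restrained refinement against the soaked data, with Friedel mates kept apart.

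Next, I will place zinc at both difference peaks in each subunit and rebuild any side chains that moved on binding. I will use zinc's scattering factors at 0.98 Å and Zn–O targets of roughly 2.0–2.1 Å, then add the coordinating solvent.

After that, I will refine the occupancy of each site independently, since a short soak may fill one more than the other. I want metal B-factors close to those of the surrounding ligands and no significant difference density left over.

Finally, I will validate the geometry and prepare a figure showing the maps before and after soaking. I will call this the zinc-soaked form and make no claim about the cofactor in the living plant.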